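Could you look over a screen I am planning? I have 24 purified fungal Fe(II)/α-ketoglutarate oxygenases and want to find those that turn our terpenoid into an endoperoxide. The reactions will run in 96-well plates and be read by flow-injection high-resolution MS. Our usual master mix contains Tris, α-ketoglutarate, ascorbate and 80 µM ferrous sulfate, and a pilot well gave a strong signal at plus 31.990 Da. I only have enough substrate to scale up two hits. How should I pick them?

Most people would dispense that master mix and take the two strongest signals. However, it supplies far more iron than the proteins bind. Free Fe(II), recycled by ascorbate, can open an endoperoxide and rearrange it without changing its mass. Flow injection would score the isomer as a hit, and you could scale up the wrong compound. Make your primary screen one with no added iron.

1. Check that the proteins were purified without chelators, since their own metal must support turnover.
2. Give each well about 10 µM enzyme, 250 µM terpenoid, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5.
3. Add three comparison wells per enzyme: one with 100 µM FeSO₄, one with 1 mM EDTA and one lacking α-ketoglutarate. Turnover without a supplement does not imply metal independence, and tightly held iron may withstand EDTA.
4. Hold the plate at 30 °C, withdraw early and 2.5-hour samples, and stop them with acid-free solvent.
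5. Use flow injection only to find wells with gains such as 31.990 or 47.985 Da, then run those samples through an LC column. Distrust any peak that replaces another of the same mass in the iron well. If you have a strain blocked at the following step, compare against its accumulated metabolite.
6. Retest inactive proteins after iron loading and desalting, or titrate up to about one equivalent.
7. Choose your two hits by product identity and scale up under conditions that preserve it. Ordinary supplementation is acceptable wherever it leaves the products unchanged.
8. Treat a little isolated product with Fe(II) and ascorbate, without protein, and look for the isomer. This matters because the explanation fits peroxide chemistry but has little direct testing in enzyme assays.
9. Back up NMR with hydrogenolysis over palladium on carbon. Expect a gain of 2.016 Da, although the diol may rearrange or you may get an intractable mixture.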